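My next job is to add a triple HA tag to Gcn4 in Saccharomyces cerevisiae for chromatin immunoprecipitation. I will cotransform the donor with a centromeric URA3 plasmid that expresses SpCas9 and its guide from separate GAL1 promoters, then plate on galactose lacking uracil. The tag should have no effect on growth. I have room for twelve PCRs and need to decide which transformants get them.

Large colonies from this kind of plasmid are rarely edited. Recombination between the GAL1 promoters deletes Cas9 but leaves URA3, so the cells still pass selection. They may owe their size to escaping arrest at a DNA break. Taking the biggest would give me about one tagged clone in twenty, whereas small colonies reach up to nine in ten with a good guide. This holds for harmless tags too, and such clones grow normally after plasmid loss. All twelve PCRs across the insertion site go to small colonies, and I will sequence the positives.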